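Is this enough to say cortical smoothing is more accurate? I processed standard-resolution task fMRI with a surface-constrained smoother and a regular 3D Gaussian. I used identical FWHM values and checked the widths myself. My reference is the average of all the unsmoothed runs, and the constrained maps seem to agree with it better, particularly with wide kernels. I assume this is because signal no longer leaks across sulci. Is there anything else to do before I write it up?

You first need to rule out that the constrained method just smooths less. FWHM measures spread along the connections that remain. Once you cut some, fewer voxels enter each average, especially when voxel size approaches cortical thickness. Your reference also contains the tested runs' own noise, which tends to reward whichever filter changes them least.

Rebuild the reference from runs you are not testing, and add a no-smoothing condition. Then construct the key control, a Gaussian that removes as much noise as your constrained filter. Generate a few hundred unit-variance white noise volumes per subject and process them with that subject's actual resampling and smoothing. At each gray matter voxel, calculate N = 1/variance across the outputs. Lower the Gaussian FWHM until median N matches. The match is approximate for spatially correlated fMRI noise, so compare your model residual variances too.

If the constrained method still wins, you have support for an anatomical benefit. If neither beats no smoothing, say that it harmed agreement less. Constraints can help, and how much of their advantage is due to weaker smoothing is unsettled. For now, you can claim only better agreement at equal FWHM, possibly from less averaging.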